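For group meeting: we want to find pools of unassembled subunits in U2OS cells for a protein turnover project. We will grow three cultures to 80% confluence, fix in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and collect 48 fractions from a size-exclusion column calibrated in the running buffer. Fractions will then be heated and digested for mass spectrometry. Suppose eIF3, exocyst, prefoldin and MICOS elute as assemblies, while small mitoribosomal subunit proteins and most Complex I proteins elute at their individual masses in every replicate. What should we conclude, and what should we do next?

In 4% SDS, a complex survives only if formaldehyde has covalently joined its subunits. A protein eluting at its own mass could therefore have been free in the cell, or fully assembled but never linked to a neighbour. Replicates cannot separate these possibilities, because poor crosslinking would recur in every culture.

General fixation failure is unlikely, since eIF3, exocyst and prefoldin held together. Their survival also argues against wholesale reversal of crosslinks at 37 °C, and calibration in the running buffer makes a gross sizing error unlikely. MICOS is tempting as proof that mitochondrial complexes were fixed, but much of it faces the intermembrane space. It tells us little about reaction in the matrix, or about whether other complexes have suitably placed reactive groups.

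That matters for both exceptions. Complex I has a membrane arm with few accessible lysines and a peripheral arm in the matrix. The small mitoribosomal subunit is also in the matrix and is built around RNA, so its proteins could separate if those contacts are captured poorly. We cannot tell which mechanism applies, but the breadth of the result is suspicious. Growing U2OS cells should contain working mitoribosomes and Complex I, so real spare subunits should generally give a monomer peak alongside an assembled one. We risk choosing complexes that fell apart during extraction as the basis of our turnover project.

We should record these proteins as not captured in assemblies, most probably through inefficient crosslinking, with their free fractions still unknown. Next we will extract unfixed cells in digitonin, run blue native gels for Complex I and a magnesium-containing sucrose gradient for the mitoribosome, and blot for several of the apparently monomeric subunits. Only those that also show a free population under these conditions, with the intact parent complex visible, will go forward as candidate pools.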